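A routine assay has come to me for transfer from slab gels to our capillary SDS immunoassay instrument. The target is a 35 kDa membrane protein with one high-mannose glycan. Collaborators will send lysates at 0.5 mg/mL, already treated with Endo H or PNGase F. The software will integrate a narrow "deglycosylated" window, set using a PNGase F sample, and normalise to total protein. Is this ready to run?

One window is being asked to catch two slightly different molecules. That assumes that the instrument can't separate things so close in mass. Yet movement through a sieving matrix also varies with charge, shape and detergent load, so a minor chemical change may have an outsized effect.

The Endo H samples will retain a GlcNAc that my window-setting sample lacks. If it delays the peak, some signal will fall outside the window. I would underestimate deglycosylation for every collaborator who uses that enzyme, and might take the difference for biology.

On a Western blot, this one 203 Da sugar can be enough to put a similar protein visibly above its PNGase F product. Something besides added weight is probably involved. The evidence is qualitative and covers one protein, and I don't know whether a capillary will behave likewise, so the plan needs a pilot.

I'll divide one lysate into an untreated control and two complete digests, with nonionic detergent added ahead of PNGase F. I'll run the digests in alternating capillaries at matched signal, and in adjacent lanes on our old gel. An offset that consistently exceeds the scatter between capillaries would mean that the instrument distinguishes one sugar from none, and each enzyme will then get its own standard and window. If the peaks coincide, I'll keep the shared window.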